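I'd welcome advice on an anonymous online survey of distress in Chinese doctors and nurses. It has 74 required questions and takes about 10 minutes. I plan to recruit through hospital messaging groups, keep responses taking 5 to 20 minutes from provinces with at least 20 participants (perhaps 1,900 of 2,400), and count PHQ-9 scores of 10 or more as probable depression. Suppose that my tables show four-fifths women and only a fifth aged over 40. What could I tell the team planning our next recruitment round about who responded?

Your tables will describe the 1,900 people you kept, so the first thing to check is whether dropping 500 could have created the pattern. Older staff might run past 20 minutes, and younger staff might finish in under five, and those losses needn't cancel. We can put limits on the effect, though. You would have about 1,520 women and 380 people over 40. Even if every excluded person were a man over 40, the full 2,400 would still be 63% women and only 37% over 40. A realistic shift is a few percentage points, which you can check by tabulating the excluded records.

Comparison with the workforce needs more care. Chinese nurses are overwhelmingly female and tend to be young, so a sample with many nurses could look like yours even if everyone were equally willing to answer. You also don't know who saw the invitation.

You can tell the team that respondents were mostly women and mostly 40 or younger, each about 80% of the analysed sample, and that the exclusions cannot explain either majority. If they want more men and older staff, they should approach them deliberately, for example through senior doctors' groups. Before calling either group underrepresented, compare doctors and nurses separately with hospital staffing figures.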